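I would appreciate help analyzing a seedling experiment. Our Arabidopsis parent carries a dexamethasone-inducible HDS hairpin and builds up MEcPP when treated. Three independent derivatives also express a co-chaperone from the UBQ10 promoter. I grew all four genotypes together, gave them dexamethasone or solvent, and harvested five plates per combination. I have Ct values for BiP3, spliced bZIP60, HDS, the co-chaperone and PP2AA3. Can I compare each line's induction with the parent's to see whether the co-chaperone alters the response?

Yes, that comparison answers your question. Extra care is needed when the added gene is switched on with estradiol, because estradiol can itself lower these markers during MEcPP stress. In that case, the parent must also receive both inducers. Your UBQ10 promoter is constitutive, so no plant received estradiol, and the standard analysis applies.

1. Treat each plate as one biological replicate and average its technical wells. Make sure that PP2AA3 is stable across genotypes and treatments.
2. For every target, work out y = Ct(PP2AA3) − Ct(target). With amplification efficiencies near 100%, one unit represents a doubling.
3. Confirm that all three derivatives overexpress the co-chaperone, both with and without dexamethasone.
4. Check that HDS is knocked down to a similar extent in every genotype. A line with weaker silencing could show less induction simply because it is less stressed.
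5. Calculate each genotype's marker induction as its mean y with dexamethasone minus its mean y with solvent.
6. Take the parent's induction away from each derivative's. A negative value means a smaller response, and raising 2 to that value gives the ratio of fold inductions.
7. Fit a two-way ANOVA for each marker with genotype, dexamethasone and their interaction. Report the three contrasts against the parent with confidence intervals, adjusted for multiple comparisons.
8. Plot the solvent and dexamethasone values as well as their differences. A raised baseline can shrink fold induction even when the stressed level is unchanged.

Give most weight to agreement among the independent lines. A shift in the same direction in all three, with comparable silencing, supports an effect of the co-chaperone. A shift in just one may reflect its insertion site or expression level. You can complete this analysis with the samples you already have.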